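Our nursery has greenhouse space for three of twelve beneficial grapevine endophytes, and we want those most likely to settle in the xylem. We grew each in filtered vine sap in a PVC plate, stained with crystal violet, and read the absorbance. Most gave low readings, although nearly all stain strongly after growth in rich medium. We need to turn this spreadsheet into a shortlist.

A shortlist inherits whatever produced the readings. Each reading depends on how many cells grew, what fraction stayed attached, and how much dye the well itself held. The attached fraction depends on the surface, and vessels have cellulose-rich walls quite unlike PVC. Sorting the spreadsheet could therefore discard a good colonizer that merely grips plastic poorly in sap. It follows that you should supply a wall-like surface before ranking.

1. Dissolve sodium carboxymethyl cellulose at 10 mg/mL in 0.1 M MES, pH 5.5. Add one-third volume of ethanol, activate with one molar equivalent of DMTMM for 15 minutes, and add 0.7 equivalents of dopamine hydrochloride as the anchor. Stir for a day in darkness at room temperature.

2. Dialyze for two days against 1% NaCl and three against water. Freeze-dry and keep at −20°C. Against standards at 280 nm, expect about 2.5 dopamines per 100 glucose units.

3. Prepare 0, 5, 10 and 20 mg/mL solutions in water, adding 20 µL of 1 M NaOH per mL. Coat glass-bottomed wells overnight at 37°C, rinse three times, and verify with Calcofluor White.

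4. Incubate each isolate on each surface in sap and rich medium, starting at OD600 0.1, for 24 hours at 28°C. Record growth to identify starvation. Match every combination with a cell-free blank, since the coating may hold dye.

5. Drain, stain for 25 minutes in 1% crystal violet, and wash three times. Measure the stained fraction of at least ten fields, repeating with independent cultures.

6. Select the coating that best separates cultures from blanks, and rank isolates by their blank-corrected coverage in sap.

A weak isolate may gain severalfold while one that already attaches well barely changes, so the order could shift. Support for the coating is narrow, and it is untested on PVC. Your bare-glass controls will show whom it helps, and the greenhouse must confirm colonization.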